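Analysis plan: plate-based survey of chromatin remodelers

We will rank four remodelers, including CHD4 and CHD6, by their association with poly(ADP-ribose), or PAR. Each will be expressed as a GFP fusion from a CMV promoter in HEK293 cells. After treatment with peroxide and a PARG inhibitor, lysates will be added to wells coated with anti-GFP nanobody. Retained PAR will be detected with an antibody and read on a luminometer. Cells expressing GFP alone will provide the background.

No ranking will be made until each culture is shown to make PAR. Excess CHD6 strongly suppresses peroxide-induced PAR, so its wells could be dim however well it binds. Normalizing to captured GFP cannot correct this, and PARG inhibition only protects polymer already made.

We will first measure total lysate PAR for each fusion and GFP alone after one hour in 5 µM PARG inhibitor, with and without 1 mM peroxide. Plate readings will be accepted for fusions that preserve induction.

Any fusion that suppresses induction will be left unranked and tested against supplied polymer. Streptavidin-agarose will be loaded with biotin-PAR or free biotin, quenched with biotin, and washed. We will rotate 5 µL of beads with 2 mg of extract from unstressed cells, containing PARP and PARG inhibitors, for two hours at 4°C. After washing, eluates and inputs will be blotted for GFP.

Association requires recovery on PAR beads only, with GFP alone on neither resin. Negatives count only if GFP-CHD4 is recovered. Positives will not be called direct binding, since another protein could bridge the interaction.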